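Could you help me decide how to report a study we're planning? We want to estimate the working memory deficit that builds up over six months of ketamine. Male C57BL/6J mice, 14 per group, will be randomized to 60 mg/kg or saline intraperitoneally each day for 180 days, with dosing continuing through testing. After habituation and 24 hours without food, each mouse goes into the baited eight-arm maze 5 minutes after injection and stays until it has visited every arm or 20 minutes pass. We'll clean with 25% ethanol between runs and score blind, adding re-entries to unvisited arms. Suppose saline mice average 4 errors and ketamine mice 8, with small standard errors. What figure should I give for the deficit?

I first think about what the radial maze was built around: alert, hungry rodents that walk normally and want the bait. Errors measure memory only while those conditions hold. Five minutes after 60 mg/kg ketamine, a substantial fraction of an anaesthetic dose, mice will be near peak effect and probably ataxic, sedated or circling. Tolerance may soften that, but I wouldn't expect it to abolish it.

Could that produce four extra errors? Since your score includes unvisited arms, a mouse that never leaves the centre scores eight without making any memory mistake. Counting only re-entries wouldn't rescue the design, because acute NMDA receptor blockade itself impairs working memory. A first-ever dose could plausibly produce the whole gap.

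So I wouldn't give any figure for an accumulated deficit. You could report four more composite errors, eight versus four, five minutes after ketamine in chronically dosed mice. To estimate what builds up, I'd test before the daily injection, about 24 hours after the last dose, and again after washout. I'd report re-entries, omissions and locomotion separately, and add age-matched mice given a single dose if you keep the five-minute test.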